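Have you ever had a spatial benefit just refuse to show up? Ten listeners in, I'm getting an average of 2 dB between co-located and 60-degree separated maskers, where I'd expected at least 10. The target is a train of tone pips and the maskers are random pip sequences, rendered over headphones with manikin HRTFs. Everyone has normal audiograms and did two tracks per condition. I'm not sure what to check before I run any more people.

My best bet is that the co-located condition produces little informational masking, leaving little to release. A regular pip train can pop out of random maskers, especially with a wide protected band or a few tones spread over many octaves. A rendering fault comes next, and is quick to exclude, so do these checks in order:

- Record both headphone channels for each source. A masker at 60 degrees should show an interaural delay near 0.5 ms and a level difference of 10 dB or more at high frequencies, while a frontal target shows neither. If not, look for mono output, degrees read as radians, or sources mixed before convolution.
- Compare each listener's co-located threshold with their threshold in quiet. If they're only 10 to 15 dB apart, you need more masking. If the masker is sparse and broadband, try confining it to about three octaves around the target, keeping the protected band. This can make the target much harder to pick out, so start tracks about 20 dB higher. Release isn't guaranteed, especially at high frequencies. You can also match masker pips to the target in duration and timing, add components, and redraw frequencies every interval.
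- Plot the tracks and individual benefits. Level limits can compress the difference, and tracks disagreeing by over 5 dB call for more practice and four to six runs.

If those pass, consider the geometry. Symmetric maskers remove much of the better-ear advantage, particularly when their pips coincide, and identical maskers on both sides can fuse in the center. Use independent sequences.

Before recruiting again, pilot three listeners, including a condition with the target in one ear and maskers in the other. A large benefit there points to your spatial cues, while a small one points to insufficient masking or a track floor.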